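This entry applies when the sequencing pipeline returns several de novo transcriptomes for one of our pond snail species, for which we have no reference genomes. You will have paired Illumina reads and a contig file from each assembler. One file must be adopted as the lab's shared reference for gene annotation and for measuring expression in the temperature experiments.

1. Remove contigs shorter than 200 bases from every file, so that differing cutoffs do not bias the comparison.
2. Run RSEM-EVAL and TransRate with identical reads. Either alone largely fixes the winner. RSEM-EVAL favors completeness and admits heavy duplication and misassembly despite penalizing size, whereas TransRate favors clean contigs and admits fragmentation.
3. Compare the rankings. They can nearly reverse, but findings vary among labs, so check for each species.
4. Count complete BUSCOs and known proteins almost fully covered by a single contig. Discard clear laggards, because annotation needs whole genes.
5. Among similarly complete files, choose the lowest duplicated BUSCO and uncovered-base fractions, because completeness conceals redundancy. A few percent duplication is lean, while a third is suspect if rivals show far less.
6. If every adequate file is redundant, cluster and reevaluate. Accept reduced duplication with complete genes retained, since useful cleanup can lower RSEM-EVAL.
7. Inspect contigs matching unrelated proteins, because lean assemblies can contain chimeras.
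8. Record both scores and your reasoning, because this rule's benefit to expression accuracy is untested.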